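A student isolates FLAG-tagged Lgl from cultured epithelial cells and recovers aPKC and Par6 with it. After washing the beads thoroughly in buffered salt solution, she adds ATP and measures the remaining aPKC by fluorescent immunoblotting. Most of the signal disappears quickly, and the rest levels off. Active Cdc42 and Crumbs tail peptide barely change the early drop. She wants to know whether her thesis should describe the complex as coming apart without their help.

Question 1. Why is that conclusion premature?

Phosphate transfer leaves ADP in the kinase, and its departure may be what the regulators accelerate. Her washes may have removed it already. Empty complexes would then accept ATP immediately, producing the drop, while those still holding ADP would produce the plateau.

Question 2. What should she do before seeking lost partners?

She should preincubate half the beads with 10 µM ADP in buffer containing 10 mM MgCl₂, long enough that further loading no longer reduces ATP-only release. The remainder gets no ADP. With no further washing, each set receives buffer, 100 µM ATP, regulators, or ATP with regulators. She should follow the aPKC-to-Lgl ratio for 15 minutes at 16 °C, matching ADP-to-ATP ratios between loaded reactions.

Question 3. What outcome would show regulation, and what would remain unproven?

Loading should shrink the early drop, and regulators with ATP should restore release. That would show that they promote ATP-dependent disassembly of the ADP-loaded complex. Faster nucleotide exchange remains an inference until she measures ADP dissociation directly.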